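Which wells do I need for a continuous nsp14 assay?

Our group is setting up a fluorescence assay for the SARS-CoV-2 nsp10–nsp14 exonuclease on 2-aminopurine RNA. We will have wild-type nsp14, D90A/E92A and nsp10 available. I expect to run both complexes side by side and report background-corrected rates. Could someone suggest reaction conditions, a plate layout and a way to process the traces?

Take your background from wells without enzyme, and treat D90A/E92A as an unknown. It is often presumed dead, but there is at least one preparation that, with nsp10, lags and then rises on this reporter, much more slowly than wild type. This isn't seen in every lab: others detect nothing by FRET or gels, even with abundant protein. Subtracting the mutant untested could remove real activity, and blaming RNase could waste good protein.

1. Purify the subunits separately so that each can be assayed alone.

2. Prepare about 10 µM duplex, with 2-aminopurine at the penultimate 3′ position, in 25 mM HEPES pH 7.5, 2 mM MgCl2, 1 mM TCEP, 10 mM KCl and 50 mM NaCl.

3. Use 0.01–0.1 µM nsp14 and ten times as much nsp10, premixed for 5 minutes on ice.

4. Lay out five conditions at matched concentrations: blank, nsp10, mutant, mutant plus nsp10, and wild type plus nsp10. The single-protein wells are what make a mutant signal interpretable.

5. Read at 30°C, exciting at 310 nm and collecting at 380 nm. Continue well after wild type plateaus, or you may stop during the lag. Confirm that the blank is flat.

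6. If either protein alone rises roughly as much as the mutant mixture, suspect RNase and repurify that protein.

7. If the rise requires both, report nsp10-dependent activity. The mutant complex is the probable source, but trace wild type also responds to nsp10. Before assigning it to the mutant, repeat with fresh protein made on equipment never used for wild type. Switching to a gel or FRET cannot exclude carryover.

8. If the mixture follows the blank, report activity as not detected under those conditions, with a detection limit from a wild-type dilution series.

Redo this whenever the protein source, amounts, substrate or readout changes. For your first plate, run all five conditions and subtract only the blank.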